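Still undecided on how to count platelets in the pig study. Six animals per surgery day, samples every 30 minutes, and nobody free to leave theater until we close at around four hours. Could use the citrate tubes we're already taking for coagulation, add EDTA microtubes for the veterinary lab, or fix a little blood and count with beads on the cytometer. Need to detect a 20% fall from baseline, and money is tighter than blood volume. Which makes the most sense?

Add the EDTA tubes and have the veterinary lab count them together after closing. Counts in EDTA generally hold for that long, whereas citrate counts tend to drift down as platelets clump, and pig platelets clump readily. Your baseline would wait longest, so citrate could lower it and hide a real 20% fall.

Since blood volume is not the constraint, use ordinary 1 to 2 mL K2EDTA tubes if they are cheaper. They are also easier to fill and mix properly than microtubes.

- Clear the line by withdrawing about three times its dead space, then draw citrate followed by EDTA. Fill to the mark and invert eight to ten times immediately.
- Take two baselines once anesthesia and instrumentation have settled, because every comparison depends on that value.
- Keep tubes at room temperature, away from warming equipment, and record the draw times.
- Ask for pig settings, thorough remixing and a film on flagged or unexpectedly low counts. Optical counting is preferable at a similar price, because small pig red cells can overlap with platelets by impedance.
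- Get the hematocrit too, since fluids alone can lower the count substantially.

Before the study, count samples from two or three pigs promptly and again at two, four and six hours, including a film. You will need an extra pair of hands once. Agreement within about 5 to 10%, without a consistent drift, is adequate. Run the citrate tubes alongside, multiplying by 1.1, to see whether they might serve after all. Keep those upright and still between counts, since continuous rotation worsens clumping in citrated human blood and may do so in pig blood.

You will have about 60 samples a day, so ask for a research batch price without pathologist review, and confirm the lab's afternoon cutoff. If that is still too expensive, count baseline and hourly samples first, and the intervening ones only where timing matters.

Fixation with bead counting is the fallback if EDTA clumps or same day analysis is impossible. It needs accurate pipetting in theater, a pig reactive CD61 antibody and its own validation, so it is unlikely to save money.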